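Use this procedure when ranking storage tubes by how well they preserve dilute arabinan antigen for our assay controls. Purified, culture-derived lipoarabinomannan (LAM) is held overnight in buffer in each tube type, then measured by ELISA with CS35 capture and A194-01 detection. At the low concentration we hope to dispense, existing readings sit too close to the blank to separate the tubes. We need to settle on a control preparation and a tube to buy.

1. Deacylate the stock in 0.25 N NaOH, starting with two hours at 37 °C. Esters probably mask many epitopes, which longer color development cannot expose.
2. Neutralize and desalt to protect the antibodies.
3. Titrate against carbohydrate-matched, mock-treated stock. Expect roughly eight- to tenfold less LAM to saturate, but confirm your working dilution is measurable, since low-end gains are less certain.
4. Keep antibody capture, because lipid loss undermines direct coating.
5. Rank tubes by recovery against freshly diluted, treated standards. Dispense that same preparation, since native LAM may stick differently.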